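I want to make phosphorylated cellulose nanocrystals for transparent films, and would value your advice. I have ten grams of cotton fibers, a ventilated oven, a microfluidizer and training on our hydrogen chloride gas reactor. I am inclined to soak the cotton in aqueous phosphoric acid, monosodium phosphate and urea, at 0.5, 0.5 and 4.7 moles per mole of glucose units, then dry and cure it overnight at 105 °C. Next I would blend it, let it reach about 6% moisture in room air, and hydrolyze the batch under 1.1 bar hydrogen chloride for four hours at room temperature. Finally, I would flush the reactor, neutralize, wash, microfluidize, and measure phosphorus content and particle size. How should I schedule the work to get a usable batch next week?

Ten grams of cotton is about 62 millimoles of glucose units, so the soak adds roughly 17 grams of urea and nearly 7 grams of phosphoric acid and phosphate. Will 105 °C be enough to attach the phosphate? That is cooler than a typical rapid cure, but overnight heating compensates, and urea assists the reaction while protecting the fibers. I would keep that step.

What enters the reactor afterward, though? Urea decomposes slowly at that temperature, so much of the original 290 millimoles probably remains, alongside ammonium and sodium phosphates. Hydrogen chloride hydrolyzes cellulose by dissolving in the thin layer of water on the fibers and making extremely concentrated acid. At 6% moisture, about 30 grams of material holds two grams of water, enough to dissolve roughly 40 millimoles of gas. Urea is a weak base that takes up protons in such strong acid, and it could outnumber that amount several times over. More gas can enter, but the residue would keep consuming it and form a salty coating. Four hours could therefore leave long fibers that clog the microfluidizer and cloud the films. Washing only at the end comes too late to prevent this.

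Would washing earlier lose the phosphorus, or expose it to acid cleavage? Covalently bound phosphate stays through rinsing, and phosphate monoesters hydrolyze slowly in acid at room temperature. The charge needed for dispersion should largely survive.

I am fairly confident that leftover reagent is the main risk, so I would add a thorough wash before hydrolysis. Soak and dry on Monday, then cure overnight. On Tuesday, blend and wash until the rinse conductivity is low and steady. Use Wednesday to dry back to about 6% moisture. On Thursday, hydrolyze, flush, neutralize and wash, leaving Friday for microfluidizing and measuring phosphorus and particle size.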